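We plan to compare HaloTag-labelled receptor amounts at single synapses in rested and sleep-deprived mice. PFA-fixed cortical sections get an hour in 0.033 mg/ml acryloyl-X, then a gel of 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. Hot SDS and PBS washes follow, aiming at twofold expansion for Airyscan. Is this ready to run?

One step disrupts the very molecules you want to count. A label stays in a gel only while its carrier does, however strong the bond between them. Your dye depends on lightly anchored protein, which hot SDS may release. Synapses would then seem poorer in receptor than they are, by an unknown amount.

Drop the SDS, which twofold expansion in this gel shouldn't need. After polymerization, trim the gel and wash it three times, for an hour each, in pure water. Unsoftened sections stop at about twofold with this recipe, so PBS would only cost you resolution.

Some labs, using another recipe, get cracking in water. Expand one section first, inspect it for damage, and compare landmark distances and summed, background-subtracted fluorescence before and after.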